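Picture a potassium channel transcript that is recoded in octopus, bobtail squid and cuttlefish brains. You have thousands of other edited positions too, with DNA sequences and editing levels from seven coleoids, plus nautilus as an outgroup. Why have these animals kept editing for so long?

A rushed answer would label every edit restoring an ancestral residue a repair. Yet history says only that G once worked. Keep everything, and call ancestral editing without your test species. Multiply strong synonymous sites by the weak sites' recoding-to-synonymous ratio. That caps the strong recoding sites preferring A. If editability is useless, the rest should become G at least neutrally, while those preferring A change at the background nonsynonymous rate. Significantly fewer replacements suggest adaptation. Labs disagree here, so try different species and, separately, different ancestral editing rules.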